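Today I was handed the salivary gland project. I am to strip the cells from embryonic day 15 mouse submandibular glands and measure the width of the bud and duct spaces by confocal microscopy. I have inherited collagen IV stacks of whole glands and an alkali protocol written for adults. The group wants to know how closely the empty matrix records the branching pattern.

My first thought was to dilute the alkali, but immature matrix can cave in even after mild extraction, probably because it relies on cells for support. I would be measuring flattened spaces. I need to strengthen it while the cells still hold it open.

Aldehydes would fix the cell contents too. The carbodiimide EDC links carboxyls to amines and is thought to stay outside intact cells, so it must precede anything that breaks membranes. I will rock fresh glands for 5 minutes at room temperature in newly dissolved 5 mM EDC in 0.1 M MES, pH 4.7, without Tris or EDTA.

Next come acetone for 30 minutes, 10 mM NaOH until transparent, and about 500 U of DNase I for 30 minutes at 37°C. I will rinse with water after every treatment and finish with three days in PBS with antibiotics.

These conditions rest on qualitative imaging of pancreas, so I will compare native glands with scaffolds made with and without EDC. I want the mildest dose that leaves open buds and unbroken collagen IV without retaining nuclei, cytoplasm or E-cadherin.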